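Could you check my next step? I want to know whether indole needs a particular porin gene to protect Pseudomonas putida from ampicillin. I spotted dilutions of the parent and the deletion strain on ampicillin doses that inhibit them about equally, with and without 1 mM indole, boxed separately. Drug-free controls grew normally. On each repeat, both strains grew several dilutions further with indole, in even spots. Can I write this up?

Compare the mutant's survival with and without indole, dividing each count by its matching drug-free control, and report that the gene is not required for protection under these conditions.

Extra indole concentrations matter when a mutant appears unprotected, because a mutation can move the effective dose up or down. Your deletion strain is reproducibly protected at 1 mM, so there is no missing response to explain, and a titration would not change the answer. Go ahead and write it up, without extending the claim to say that the porin contributes nothing.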